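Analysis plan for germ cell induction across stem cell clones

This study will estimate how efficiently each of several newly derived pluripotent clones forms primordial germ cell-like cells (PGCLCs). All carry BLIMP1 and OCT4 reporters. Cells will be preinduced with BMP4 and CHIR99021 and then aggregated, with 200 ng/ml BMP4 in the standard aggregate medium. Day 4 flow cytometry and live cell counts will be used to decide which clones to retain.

Most analysts would first score each clone at the standard dose and subtract BMP4-free aggregates as background. That could reject a useful clone. Following this kind of preinduction, added BMP4 can reduce the PGCLC percentage, so the supposed background may be the strongest induction. The effect is known from a single line, and each clone will therefore be assessed separately.

1. **Preinduction.** One batch per clone will spend 24 hours on fibronectin with 10 ng/ml BMP4, 6 µM CHIR99021 and 10 µM Y-27632. The base will be Advanced RPMI 1640 with 10% knockout serum replacement, 1× nonessential amino acids and 1× GlutaMAX.
2. **Allocation.** Each batch will be split among zero, intermediate and 200 ng/ml aggregate BMP4, at 6,000 cells per low-attachment U-bottom well. The zero arm will receive no BMP inhibitor.
3. **Shared medium.** All arms will use the same base with 100 ng/ml SCF, 50 ng/ml EGF, 10 ng/ml LIF, 10 µM Y-27632, 2.5 µM endo-IWR1, 10 µM forskolin and 10 µM bpV(HOpic).
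4. **Gating.** The BLIMP1 threshold will come from undifferentiated cells and the OCT4 threshold from reporter-free cells. BMP4-free aggregates will never be used to set a gate or be subtracted from another arm.
5. **Outcomes.** On day 4, we will report the percentage of live cells positive for both reporters. We will also report yield, the positive fraction multiplied by live cells per aggregate, because a larger share need not mean more cells.
6. **Identity.** Double-positive cells will be stained for SOX17, TFAP2C and OCT4.
7. **Decision.** Where zero is best and identity is confirmed, we will repeat the induction and adopt omission. Where added BMP4 is best, we will keep that dose. Where all arms are poor, we will revisit preinduction and WNT inhibition.

Clones will be retained according to their results at their own best dose, with that dose stated.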